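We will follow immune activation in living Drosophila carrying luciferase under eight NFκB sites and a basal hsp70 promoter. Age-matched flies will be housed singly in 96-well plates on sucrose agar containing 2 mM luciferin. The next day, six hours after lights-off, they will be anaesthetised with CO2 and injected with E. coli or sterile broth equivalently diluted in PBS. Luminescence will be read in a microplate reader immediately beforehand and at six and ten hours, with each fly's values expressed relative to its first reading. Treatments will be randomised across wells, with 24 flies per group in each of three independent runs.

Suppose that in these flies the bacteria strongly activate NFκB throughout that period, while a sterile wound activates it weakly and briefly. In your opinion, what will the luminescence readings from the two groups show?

The reader counts photons, so I need luciferase, luciferin, ATP and oxygen together. Without NFκB activation, I would expect ratios near one, with some drift from basal expression, time of day and substrate intake. E. coli contributes no light of its own.

Could CO2 and handling switch on the reporter? The hsp70 name suggests stress sensitivity, but a basal promoter normally lacks the heat-shock elements responsible. Brief anaesthesia should have worn off long before six hours, and both groups receive it. It might contribute slightly to the broth signal, but could hardly create the difference between groups.

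Could infection hide the signal? Sick flies may eat less luciferin, and wound melanin absorbs light. However, these flies have been feeding on substrate since the previous day, E. coli is usually well tolerated, and the melanised spot is small. Substrate would have to fall severalfold to cancel strong induction, which seems unlikely within ten hours.

I expect the infected flies to brighten clearly, roughly severalfold over baseline, by six hours and remain high or rise further at ten. The broth group should show a small rise at most, at or heading back towards baseline by ten hours, with luciferase turnover making the light lag somewhat behind NFκB activity.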